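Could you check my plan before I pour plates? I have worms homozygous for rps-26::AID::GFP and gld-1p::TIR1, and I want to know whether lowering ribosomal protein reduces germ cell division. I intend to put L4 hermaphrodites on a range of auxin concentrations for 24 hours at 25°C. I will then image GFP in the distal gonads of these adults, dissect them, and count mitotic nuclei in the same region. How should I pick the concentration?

Keep your strain and run an ordinary dose series. The gld-1p driver becomes a concern when mothers are treated to lower ribosomal protein in their hatchlings. There it can fail even at 1 mM, and sun-1p is the better starting point. You are measuring the distal gonad of the treated animal, which is where gld-1p mainly acts, so your depletion does not have to persist into another generation.

1. Prepare plates with 0, 50, 250 and 1,000 µM IAA, keeping the solvent concentration equal. Store them in the dark and seed them from one bacterial culture.
2. Raise synchronized worms without auxin, then divide the L4 animals among the plates for 24 hours at 25°C. Use the same tagged strain as the untreated control, because the tag itself may affect the animals.
3. Include worms without TIR1 on solvent and on the highest dose. These will reveal effects of auxin that are unrelated to degradation.
4. Image the distal gonad with fixed, nonsaturating settings. Measure mean GFP in a consistently placed region, avoid gut autofluorescence, subtract background, and divide by the untreated mean. This confirms how much protein your line actually removes.
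5. Choose the lowest concentration that gives a clear, repeatable reduction while leaving the gonad intact enough to score. Add intermediate doses if the response is steep.
6. Dissect and fix the gonads, then stain with DAPI and an antibody against phospho-histone H3. With the samples coded, divide positive nuclei by total nuclei in the progenitor zone. Report zone size too, since it may shrink.
7. Repeat on three separate days and compare conditions within each day, treating the animal as the unit of measurement.

If distal GFP and the mitotic index fall together, and auxin alone has no such effect, you can reasonably attribute the change to depletion of RPS-26.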